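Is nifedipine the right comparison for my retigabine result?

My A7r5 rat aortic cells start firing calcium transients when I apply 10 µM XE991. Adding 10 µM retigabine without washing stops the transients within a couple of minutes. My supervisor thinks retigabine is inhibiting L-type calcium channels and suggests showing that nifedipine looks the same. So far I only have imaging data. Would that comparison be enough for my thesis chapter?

Best answer: No, because restoring potassium current would also close L-type channels, by repolarizing the membrane. The images could look identical.

Cultured aortic muscle often relies on Kv7.5, and 10 µM XE991 only cuts current through channels containing it by about half. That is enough to start firing, but it leaves retigabine plenty to work on, sometimes enough to exceed the untreated current. Kv7.4 is mostly shut down by the same dose and hardly rebounds.

Start by profiling your cells with qPCR. Confirm the proteins by staining, remembering that intensities from different antibodies are not quantitatively comparable. Kv7.1 cannot contribute to rescue, since retigabine does not open it.

Then work out what the blocker should spare: u = 1/(1 + [XE991]/IC50). Take roughly 60 µM for Kv7.5 and 1–5 µM for the others. This tends to overstate the surviving Kv7.5 current, so real inhibition measurements take priority. Multiply u by the fold increase retigabine gives at the relevant potential. Half the current, doubled, already gets you back to where you began.

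Put your main effort into patching. Measure Iv in vehicle, Ix in XE991 and Ir in the combination, then calculate (Ir − Ix)/(Iv − Ix). A value of one means everything lost has returned. Run Kv7.4 transfectants as a sensitive reference. For a Kv7.5 reference, you may have to coexpress Kv7.3, because it expresses poorly alone.

Finally, follow membrane potential and calcium together. Rescue predicts repolarization as the transients end, with a smaller effect as block becomes more complete. Your supervisor's idea gains weight if retigabine remains effective once you have shown that almost no Kv7 current is left.

Not every lab sees the same pattern, so test your own stock. Rescue of transfected heteromers at −20 mV does not rule out extra actions in native cells.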